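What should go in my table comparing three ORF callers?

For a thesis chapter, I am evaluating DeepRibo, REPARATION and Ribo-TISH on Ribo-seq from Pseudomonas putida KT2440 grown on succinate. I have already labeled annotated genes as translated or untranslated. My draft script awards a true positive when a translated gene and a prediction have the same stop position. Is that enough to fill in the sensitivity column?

Best answer: Your table could make Ribo-TISH look competitive even if it recovers very few complete genes. Its bacterial predictions are often short internal fragments, and any in-frame fragment earns full credit from your script. Permissive overlap can inflate sensitivity around tenfold. The problem with stops follows from ORF geometry, so measure its size in your own files.

For each caller, use coding coordinates and run:

`bedtools intersect -u -s -f 0.7 -r -a true_genes.bed -b tool.bed | wc -l`

This counts a gene once if it and a same-strand prediction each cover 70% of the other. Divide by your translated total and make that the headline column. The cutoff is conventional and allows some variation in starts.

Add columns for `-f 0.01` and `-f 0.9`. Callers producing full-length ORFs, as DeepRibo and REPARATION generally do, should change little. Where a score plunges, view the loosely matched genes for fragments or neighboring calls.

Keep your stop test as an additional frame check. Finally, report specificity as the proportion of untranslated genes unmatched under the same rule.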